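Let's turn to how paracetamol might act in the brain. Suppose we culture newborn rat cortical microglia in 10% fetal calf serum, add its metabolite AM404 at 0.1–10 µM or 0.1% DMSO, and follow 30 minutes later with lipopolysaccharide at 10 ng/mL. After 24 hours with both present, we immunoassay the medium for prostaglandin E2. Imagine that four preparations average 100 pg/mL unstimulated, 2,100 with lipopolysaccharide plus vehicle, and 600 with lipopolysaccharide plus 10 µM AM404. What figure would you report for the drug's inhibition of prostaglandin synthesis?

Prostaglandin E2 immunoassays were developed for biological fluids and culture media, including those from stimulated macrophages. Using them to measure synthesis assumes that the product is released rather than stored, persists in the medium, is recognised selectively, and comes from comparable numbers of living cells. Microglia are macrophages that make prostaglandin E2 on demand and export it, and its stability is adequate for a matched 24-hour comparison.

Cell survival deserves a look, because AM404 is a lipophilic fatty acid amide that could injure cells at high concentrations. To explain the whole effect, however, it would have to eliminate about three quarters of the producing cells early in the incubation. At 10 µM in 10% serum, much of it will be bound to albumin, making killing on that scale unlikely. A 10% loss of cells would only move the estimate from 75% to about 72%. A parallel viability measurement would document this, while real inhibition is plausible because AM404 can inhibit cyclooxygenases.

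Selectivity is the other consideration, since AM404 carries an arachidonoyl chain. It lacks the prostaglandin ring and oxygen groups that the antibody recognises, so appreciable cross-reaction is unlikely, and it would tend to understate inhibition. Any prostaglandin background from serum is shared by all wells and cancels on subtracting the unstimulated value.

Lipopolysaccharide raises the concentration by 2,000 pg/mL with vehicle and by 500 pg/mL with drug. The figure to report is therefore 75% inhibition of lipopolysaccharide-induced prostaglandin E2 production at 10 µM AM404, ideally calculated within each of the four preparations and then averaged. Without baseline subtraction, the reduction in total prostaglandin E2 is 71%. The figure describes cellular output and does not distinguish direct enzyme inhibition from reduced enzyme induction.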